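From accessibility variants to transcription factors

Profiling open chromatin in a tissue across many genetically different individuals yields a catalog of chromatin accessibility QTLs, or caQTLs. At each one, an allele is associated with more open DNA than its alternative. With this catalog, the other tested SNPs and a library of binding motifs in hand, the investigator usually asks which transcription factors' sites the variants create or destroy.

The customary test pools all peaks, which dilutes factors acting in only one of the tissue's cell types. Instead, define each cell type's accessible regions from a single-cell ATAC atlas of the same tissue and stage, even one from other individuals. Within each region set, use Fisher's exact test to ask whether caQTLs alter a motif more often than non-associated SNPs do, correcting across all tests. Both groups must come from that set, or its normal motif content will mimic genetic effects. The gain is sparsely documented, so run the pooled test alongside and compare.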